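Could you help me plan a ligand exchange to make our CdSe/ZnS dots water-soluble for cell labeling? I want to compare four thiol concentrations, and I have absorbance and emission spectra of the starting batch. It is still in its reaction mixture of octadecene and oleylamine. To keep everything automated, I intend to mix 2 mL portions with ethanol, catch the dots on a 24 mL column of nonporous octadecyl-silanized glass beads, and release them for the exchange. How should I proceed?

Ethanol precipitation suits a centrifuge, but the clumps do not stick to beads unaided, so you risk losing dots before the exchange begins. Condition and load with methanol instead. The octadecene stays separate and coats the beads, holding the dots there.

Measure VE, the volume that flushes out 99.5% of a dye pulse. After loading, pass about 2 VE of methanol, and only then about 0.5 VE of ethanol, which extracts more strongly. Stop early if fluorescence escapes. Elute with hexane, and check residual ligands by gas chromatography before comparing thiol concentrations.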